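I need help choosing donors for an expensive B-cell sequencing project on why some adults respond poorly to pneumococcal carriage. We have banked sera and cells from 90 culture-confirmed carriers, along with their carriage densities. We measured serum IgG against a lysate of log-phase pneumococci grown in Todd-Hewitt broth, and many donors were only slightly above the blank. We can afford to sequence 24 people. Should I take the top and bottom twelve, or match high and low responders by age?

Your donors were ranked against log-phase broth cells, although their exposure came from bacteria growing in aggregates and biofilms. Those states differ in protein content, and carriage antibodies generally react more strongly with biofilm material. Some of your apparent poor responders may have plenty of antibody to antigens that were scarce on the plate. Age matching cannot repair that, so measure the sera on both coatings before choosing anyone.

First, secure a strain that forms strong biofilms, because a weak former will reveal little more than you already know. Stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, solubilize in acidified ethanol and measure absorbance at 595 nm.

Next, inoculate a 100 mm polystyrene dish at 1:100 in Todd-Hewitt broth plus 0.5% yeast extract. Keep it still for 24 hours at 37°C under 5% CO₂. Pour off the medium, rinse gently twice with PBS, scrape into 1 mL PBS and spin down. Pellet a broth culture of the same strain at an optical density of 0.3–0.5.

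Treat both pellets identically with Tris-buffered saline containing 1% Triton X-100 plus deoxycholate and SDS, at 37°C until clear. Quantify by BCA and confirm similar loading on a stained gel. Coat overnight at 4°C with 2 µg/mL in PBS, keeping detergent carryover small and matched.

Run all 90 sera on both, titrating around 1:1,000 to stay below saturation. Check that a negative control serum is low on each, and use an unencapsulated derivative to gauge binding due to capsule. Record both corrected signals and divide biofilm by broth for each donor. Do not rank on that ratio, which will be unstable for your near-blank samples.

Finally, choose poor responders from those low on both coatings, and match them to high responders by age and carriage density. Human evidence for this effect is limited and no conversion factor exists, so only retesting will show whether your ranking changes.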